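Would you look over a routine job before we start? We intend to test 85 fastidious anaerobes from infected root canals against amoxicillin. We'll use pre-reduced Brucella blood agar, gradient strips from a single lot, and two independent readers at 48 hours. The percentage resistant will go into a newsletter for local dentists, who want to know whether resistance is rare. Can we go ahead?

Both readers will be looking at the output of the same simplified test, with nothing to anchor it to a reference. Agreement of that kind shows repeatability. Any error built into the test reaches both observers equally and passes straight into the final percentage.

There is reason to suspect such an error here. With penicillin, strips tend to give low MICs in fastidious anaerobes, so resistant isolates get called susceptible. The cause is unknown, and strips don't lean that way for every drug, so I can't assume that amoxicillin follows. It is a close relative, though, and if it does, your dentists would be reassured wrongly.

Add one check before you publish. Retest the apparently susceptible isolates by amoxicillin agar dilution, all of them if possible, or else a random sample. Use doubling dilutions across the same breakpoint, about 100,000 colony-forming units per spot and reference strains, and read after 48 anaerobic hours. If the strips are adequate, almost none should turn resistant. Call resistance rare only once those susceptible results have held up.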